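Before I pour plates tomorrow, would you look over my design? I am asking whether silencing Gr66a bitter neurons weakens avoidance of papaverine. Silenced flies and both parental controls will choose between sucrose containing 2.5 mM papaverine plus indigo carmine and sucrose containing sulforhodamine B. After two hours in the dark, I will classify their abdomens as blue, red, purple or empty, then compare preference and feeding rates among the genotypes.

Your papaverine shares its food with indigo carmine, a dye it can make harder to see over time. Papaverine eaters could be called empty and mixed feeders red, inflating avoidance and lowering apparent feeding rates. Move the drug into sulforhodamine B food (0.5 mg/mL) and give plain sucrose the indigo carmine (0.25 mg/mL). Keep that assignment throughout, since any reversed plates would bring the error back. Run each genotype on red versus blue sucrose to measure its dye preference, then compare genotypes using (red − blue)/all colored flies, reporting the proportion fed separately.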